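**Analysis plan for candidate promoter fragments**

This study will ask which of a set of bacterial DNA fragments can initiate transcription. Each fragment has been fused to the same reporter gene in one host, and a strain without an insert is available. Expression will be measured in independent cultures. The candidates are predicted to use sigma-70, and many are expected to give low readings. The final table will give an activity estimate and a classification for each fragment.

Any fragment reading within a few-fold of the no-insert strain will receive its own inactivated control. Insertion can lower background enough to conceal a weak promoter, and replication cannot correct that bias.

We will locate candidate −10 elements on both strands and replace each −11 adenine with thymine, leaving length, junctions and regulator sites intact. Where several promoters face the reporter, we will also make single mutants, but the version lacking them all will define background. All strains, including the no-insert strain, will be assayed together in the same medium.

Activity will equal the intact mean minus the fully inactivated mean. Its standard error will be the square root of the sum of their squared standard errors.

A fragment will be classed as active when inactivation reproducibly reduces expression, wherever it stands relative to the no-insert strain. We will check for an in vitro transcript that disappears with mutation. Without a reduction, we will report no activity detected from the tested elements under these conditions. Near-background fragments lacking both a matched mutant and transcript evidence will be classed as unresolved.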